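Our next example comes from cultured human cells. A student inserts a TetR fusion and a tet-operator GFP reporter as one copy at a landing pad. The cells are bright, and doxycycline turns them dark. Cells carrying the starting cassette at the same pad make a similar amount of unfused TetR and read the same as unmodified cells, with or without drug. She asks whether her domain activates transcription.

When would that loss of brightness mislead us? It would if TetR drove the reporter unaided, as it can in Plasmodium berghei, because the drug removes that contribution along with the domain's. But look at her starting cassette. It supplies TetR at the same site and level, and the cells stay dark. There is no baseline here to mistake for activity. She can go ahead, subtract treated from untreated fluorescence, confirm the difference in independent experiments, and conclude that her domain activates transcription in these cells.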